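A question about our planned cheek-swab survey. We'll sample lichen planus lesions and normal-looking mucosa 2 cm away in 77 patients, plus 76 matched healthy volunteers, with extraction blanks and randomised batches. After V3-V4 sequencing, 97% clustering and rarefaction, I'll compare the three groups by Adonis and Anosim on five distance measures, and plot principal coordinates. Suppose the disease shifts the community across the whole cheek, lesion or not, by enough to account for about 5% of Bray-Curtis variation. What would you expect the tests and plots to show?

It helps to put the 5% on the scale of the test. With 230 samples in three groups, it gives a pseudo-F of roughly (0.05/2)/(0.95/227), or about 6, against about 1 under the null. That is a strong statistical signal, even though 95% of the variation remains within groups.

One concern is that each patient contributes two swabs, which will probably resemble each other closely. Freely permuting them overstates your independent information. However, you still have 77 patients against 76 volunteers, and 5% in that comparison gives a pseudo-F of roughly 8, so the finding should comfortably survive proper handling. Compare each patient site with the volunteers separately, and restrict permutations within patients for lesion against normal-looking mucosa.

The other concern is that patients may be more variable than volunteers, which can affect both tests, particularly Anosim. Check dispersion, but with nearly equal groups and the real shift you have stipulated, it is unlikely to overturn the Adonis result.

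I would expect Bray-Curtis Adonis to give an R² near 0.05, perhaps slightly higher, with p at or near the permutation floor (0.001 with 999 permutations). Anosim will probably be significant too, but with a small R, very roughly 0.05 to 0.15, partly because two of your three groups are alike. Both patient sites should differ from healthy mucosa, with little or no difference between them. Other abundance-weighted distances should broadly agree, while presence-absence or phylogenetic ones may be weaker or stronger depending on which taxa move.

The principal coordinate plots should show heavily overlapping clouds, with the two patient centroids almost together and the healthy centroid modestly displaced. The shift may even lie mostly beyond the first two axes. Clearly significant tests alongside an unimpressive plot are just what a cheek-wide effect of this size should produce.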